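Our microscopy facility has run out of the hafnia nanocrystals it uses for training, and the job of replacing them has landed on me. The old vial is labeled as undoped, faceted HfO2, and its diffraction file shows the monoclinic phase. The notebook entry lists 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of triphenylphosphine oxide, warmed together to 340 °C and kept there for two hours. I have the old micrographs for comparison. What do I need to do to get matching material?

Following the recorded recipe, solvent included, is the step that matters most. I will load both precursors and the triphenylphosphine oxide together in the glovebox, transfer the closed flask to the argon line, and warm it with stirring to 340 °C. It will sit behind a shield, vented into the hood, for the two-hour hold. After cooling, I will wash away the solvent and collect the crystals.

I did pause over the warm-up. With trioctylphosphine oxide, it decides the product: a gradual rise leads to monoclinic rods, whereas dropping the solids in at 340–390 °C leads to tetragonal dots. But the notebook specifies the triphenyl compound, in which monoclinic prisms form by either route, with practically the same dimensions. I therefore have no reason to rig up a powder transfer at full temperature.

Before handing over the vial, I will overlay its diffraction pattern on the old file and measure a few hundred particles against the archived images. If they differ, I will start by reviewing my weighing, reagent dryness and thermocouple.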